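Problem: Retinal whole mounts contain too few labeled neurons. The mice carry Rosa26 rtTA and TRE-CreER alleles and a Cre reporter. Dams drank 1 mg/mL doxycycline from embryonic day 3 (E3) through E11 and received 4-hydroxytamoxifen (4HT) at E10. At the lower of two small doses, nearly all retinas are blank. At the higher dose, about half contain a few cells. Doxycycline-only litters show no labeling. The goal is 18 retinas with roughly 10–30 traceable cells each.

The usual remedy is to give more 4HT, and its weakness is that it works only if cells are making CreER. When doxycycline is omitted or begun after about E5, the idle Tet promoter can lose inducibility, probably through epigenetic silencing. A whole dose series may then come out blank.

These dams began doxycycline at E3, within the E2–E4 window, so a late start is not the explanation. Labeling also rises with dose, as expected when CreER is available and activation is limiting. Go ahead and increase the 4HT.

1. Leave the doxycycline concentration and dates as they are. Moving the start back to conception could introduce recombination before the injection.
2. Take the higher of your present doses as the baseline, and add groups at about two and four times that amount, provided your animal protocol allows it. Give one intraperitoneal injection at E10 and monitor the pregnancies.
3. Continue to include doxycycline-only litters. Litters given doxycycline from conception plus 4HT can serve as positive controls for the reporter and its detection.
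4. Process all groups identically. Record each retina as blank, sparse (1–50 cells), or denser, and note which meet your target of 10–30 separable cells.
5. Adopt the dose with the highest usable fraction, p. If arbors start to overlap, try an intermediate dose.
6. Collect at least 18/p retinas over several litters. With p = 0.4, plan on 45 or more.

Do not keep escalating just to eliminate blanks, because a satisfactory sparse regimen can leave around a third of retinas empty. Examine the distribution of cells as well, since a patch need not come from one recombination event. The best dose is specific to the reporter and must be found again if you switch to another.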